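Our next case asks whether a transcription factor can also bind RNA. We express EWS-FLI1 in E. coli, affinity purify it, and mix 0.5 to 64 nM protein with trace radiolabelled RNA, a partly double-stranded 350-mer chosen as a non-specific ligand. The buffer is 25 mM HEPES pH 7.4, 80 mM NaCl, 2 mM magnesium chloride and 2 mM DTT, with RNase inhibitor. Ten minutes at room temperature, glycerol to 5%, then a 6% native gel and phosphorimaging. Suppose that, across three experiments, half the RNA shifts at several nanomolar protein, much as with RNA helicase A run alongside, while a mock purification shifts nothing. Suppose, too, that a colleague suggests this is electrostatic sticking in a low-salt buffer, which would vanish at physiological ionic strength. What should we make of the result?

A native gel separates free RNA from slower protein–RNA complexes, and with RNA present in trace amounts, the protein concentration that shifts half of it approximates the dissociation constant. Here we have an apparent Kd of several nanomolar. Nearly all RNA-binding proteins draw some of their affinity from contacts with the phosphate backbone, so we expect added salt to weaken binding. What matters is how far our buffer lies from physiological conditions.

Adding 80 mM from NaCl, 6 mM from magnesium chloride and about 10 mM from HEPES, we get an ionic strength near 100 mM, against roughly 150 mM in a cell. If Kd rises with the second to fifth power of salt concentration, a reasonable rough range, that step weakens binding about two- to eightfold. We would still have a Kd in the tens of nanomolar or better. Pushing it even to micromolar would take an unusually steep dependence, which nothing here suggests. Our colleague's objection would carry more weight had we seen weak binding in 10 or 20 mM salt.

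Meanwhile, the mock purification argues against a bacterial contaminant causing the shift, and RNA helicase A shows us that an established RNA-binding protein performs similarly in the same buffer. We conclude that EWS-FLI1 binds this RNA tightly in vitro under ordinary binding conditions. We can now go on to ask whether it prefers particular sequences or structures, and which RNAs it binds in cells.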